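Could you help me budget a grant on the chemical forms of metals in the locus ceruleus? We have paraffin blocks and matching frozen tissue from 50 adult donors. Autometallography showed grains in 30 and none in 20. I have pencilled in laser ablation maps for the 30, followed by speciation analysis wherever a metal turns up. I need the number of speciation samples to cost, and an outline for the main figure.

Raise the mapping budget to all 50 first, because your draft excludes the donors who may be most informative about chemical form. Grains require reactive inorganic deposits. Metal bound in other ways can be plentiful enough to map and still leave this very sensitive stain blank.

1. Provisionally cost speciation for up to 30 stained donors plus ten or more unstained ones, with silver as the likeliest target. That allowance rests on slim evidence, largely from people with multiple sclerosis, so revise it after mapping your first negatives.
2. Acquire silver-107, mercury-201 and bismuth-209 from sections next to the stained ones, matching sides. Have them read blind, and verify questionable silver with silver-109 and processing blanks.
3. Fund potassium cyanide pretreatment and repeat staining for double positives, including the safety provisions. Maps alone cannot identify the grains. Their disappearance argues for silver, and their survival for mercury or bismuth.
4. Give the figure four panels, one per combination of stain and map results. Describe stain-only donors as probably below the mapping limit, and leave the form in map-only donors open until speciation establishes it.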